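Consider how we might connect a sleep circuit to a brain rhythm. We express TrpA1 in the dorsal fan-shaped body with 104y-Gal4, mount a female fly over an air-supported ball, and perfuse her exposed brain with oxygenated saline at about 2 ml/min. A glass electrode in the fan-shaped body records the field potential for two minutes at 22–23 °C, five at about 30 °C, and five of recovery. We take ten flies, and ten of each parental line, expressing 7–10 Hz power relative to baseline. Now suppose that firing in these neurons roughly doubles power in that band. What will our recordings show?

TrpA1 is largely closed at 22–23 °C and opens in the mid-to-upper twenties. A bath at 30 °C should therefore drive the 104y neurons, and perfusion at 2 ml/min should warm a small chamber and exposed brain well within the five-minute period.

Warming also changes synaptic kinetics, stimulates the fly's own thermosensors and alters electrode resistance and offset. However, offset drift lies mostly far below 7–10 Hz, and both parental lines experience the same physical and physiological heating. To conceal the effect, heat would have to nearly double power in the controls while leaving no room for a further rise, or suppress the rhythm altogether. A smaller shared change is more likely, and comparison between genotypes accounts for it.

The response might also fade through channel desensitisation or adaptation. That could trim the five-minute average, but TrpA1 generally sustains firing for much longer at this temperature, so losing the effect is unlikely.

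The recordings should therefore show 7–10 Hz power in 104y/TrpA1 flies rising to roughly twice baseline as the bath warms, equivalent to about a 1.4-fold increase in amplitude. It should remain elevated during heating and decline towards baseline on cooling, possibly with a lag. Both parental lines should stay near baseline or show a smaller thermal shift, which would also be superimposed on the experimental response. The excess over both controls would show that activating the 104y neurons, including those of the dorsal fan-shaped body, increases power in that band.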